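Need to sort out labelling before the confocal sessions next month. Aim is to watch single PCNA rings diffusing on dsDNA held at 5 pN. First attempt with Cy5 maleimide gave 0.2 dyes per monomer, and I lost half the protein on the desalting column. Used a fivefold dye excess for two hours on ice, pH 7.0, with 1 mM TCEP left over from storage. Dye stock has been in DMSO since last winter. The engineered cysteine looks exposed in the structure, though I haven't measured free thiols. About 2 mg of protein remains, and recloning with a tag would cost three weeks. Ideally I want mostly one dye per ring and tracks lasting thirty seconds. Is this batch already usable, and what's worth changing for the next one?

Yes, it's probably usable. At 0.2 dyes per monomer, about half the trimers are labelled, and nearly 80% of those carry one dye. Check for free dye on a fluorescence gel, then confirm RFC loading and single-step bleaching.

For thirty-second tracks, use glucose oxidase, catalase and glucose with 1 to 2 mM Trolox, low red power and gaps between scans. Omit TCEP when imaging, since it quenches Cy5.

Next time, aim for the same labelling with better recovery. Try 200 µg at 2 mg/ml or more with a spin desalting column. Old dye and TCEP probably limited the reaction, so for reproducibility remove the TCEP and use fresh dye, starting near equimolar and sampling at 10, 30 and 60 minutes. Quench with DTT. I wouldn't reclone.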